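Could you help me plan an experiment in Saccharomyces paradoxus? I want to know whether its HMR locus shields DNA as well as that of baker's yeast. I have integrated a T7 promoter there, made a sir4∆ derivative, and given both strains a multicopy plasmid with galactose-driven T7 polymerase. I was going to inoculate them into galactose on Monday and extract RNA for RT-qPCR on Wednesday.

Inoculate into selective 2% raffinose instead, and save the galactose for harvest day. In baker's yeast, prolonged polymerase exposure erodes roughly hundredfold repression to a few fold, so your schedule could make good shielding look poor. At OD600 0.7, collect uninduced cells, add 2% galactose, and collect again after 0.5, 1, 2, 4 and 8 hours. Divide normalized reporter RNA in sir4∆ by that in SIR+. Start with the two-hour ratio, but timing may differ in your species, so check that sir4∆ has risen strongly while SIR+ is still low.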